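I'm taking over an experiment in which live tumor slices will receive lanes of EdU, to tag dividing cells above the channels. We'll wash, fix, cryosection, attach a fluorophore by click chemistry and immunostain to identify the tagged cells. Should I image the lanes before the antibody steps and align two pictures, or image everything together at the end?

This is a nuclear label applied locally and read after long soaks, and any label free to migrate will overstate its original territory. Hoechst can do so on wetted sections, spreading from lanes to all nuclei, probably because residual dye can still bind DNA in dead cells. That pattern has to be captured dry.

EdU, however, is built covalently into DNA. Any unused EdU would need DNA synthesis to label another nucleus, and fixed cells make none. The clicked fluorophore is covalently attached too.

An early picture would preserve nothing extra. I'll rehydrate, click, wash, immunostain and mount, then collect all the channels in one session.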